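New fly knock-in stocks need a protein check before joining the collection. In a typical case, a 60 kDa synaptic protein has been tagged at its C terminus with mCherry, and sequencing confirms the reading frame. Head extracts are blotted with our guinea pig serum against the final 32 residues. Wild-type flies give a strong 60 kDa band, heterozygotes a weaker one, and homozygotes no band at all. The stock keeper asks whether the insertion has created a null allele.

Do not label the stock a null on this evidence. A normally expressed fusion that the serum cannot bind gives the same pattern. Antibodies to a short tail may nearly all need its free end, so keeping every residue and denaturing the sample does not guarantee recognition. Reports of this are sparse, so settle it directly.

1. Obtain an antibody against an internal or N-terminal region, because the insertion leaves those epitopes intact. This is the decisive choice. Anti-mCherry can confirm the fusion, but cannot compare it with native protein.
2. Prepare two matching membranes with all three genotypes, and use one for each of the new antibody and the old serum. Any disagreement then reflects the antibodies.
3. Look for about 87 kDa in carriers, since mCherry adds about 27 kDa. Note smaller products too, as they may indicate cleavage.
4. If that band appears only with the new antibody, record the allele as expressed and mark the serum "untagged protein only", so that nobody misreads it later.
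5. If both membranes lack it, record expression as unconfirmed, because neither reagent has yet been shown to detect this fusion.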